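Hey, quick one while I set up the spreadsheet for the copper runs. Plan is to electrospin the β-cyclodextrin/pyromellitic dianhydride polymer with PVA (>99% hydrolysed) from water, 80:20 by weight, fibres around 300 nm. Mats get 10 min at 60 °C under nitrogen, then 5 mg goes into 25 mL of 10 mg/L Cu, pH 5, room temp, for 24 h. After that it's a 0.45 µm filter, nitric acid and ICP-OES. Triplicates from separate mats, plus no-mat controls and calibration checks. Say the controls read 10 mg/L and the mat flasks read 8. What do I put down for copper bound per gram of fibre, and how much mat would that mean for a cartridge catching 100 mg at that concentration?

The drop of 2 mg/L in 25 mL is 0.05 mg of copper, which nominally gives 10 mg/g and 10 g of mat to catch 100 mg. That assumes the fibres stay solid, though.

You're spinning a water-soluble polymer, and 10 minutes at 60 °C will dry it with essentially no ester crosslinking. Highly hydrolysed PVA can resist cold water once crystallised, but at only 20% and unannealed, it is unlikely to hold the other 80% inside 300 nm fibres for 24 hours. I'd expect most of the mat to dissolve or disperse. Copper bound to dissolved polymer then passes the 0.45 µm filter, and ICP-OES counts it as unbound. Your drop would reflect only copper on whatever residue or gel was retained, and the no-mat controls wouldn't reveal this.

So enter 10 mg/g only as apparent removal per starting mass, and don't size a cartridge from it. Under flow, this mat would probably wash out, carrying copper with it. Cure at around 160 to 180 °C for 10 to 30 minutes as a starting point, then soak a larger piece at pH 5 for 24 hours, dry it and reweigh it. Once it holds its mass, repeat the uptake and confirm the cartridge size with a breakthrough run.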